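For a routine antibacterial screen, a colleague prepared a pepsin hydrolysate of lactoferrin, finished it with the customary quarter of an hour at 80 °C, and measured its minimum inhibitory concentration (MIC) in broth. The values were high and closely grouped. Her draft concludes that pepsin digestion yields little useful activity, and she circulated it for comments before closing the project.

The draft's conclusion applies only to the heated hydrolysate. Heat inactivation can raise the MIC of such a preparation something like twentyfold, enough to turn a promising candidate into a reject. Closely grouped values offer no protection when every sample received the same treatment. The familiar stability of lactoferricin is no defence either, because that peptide may contribute little to a crude digest.

Before closing the project, she should make more hydrolysate and stop half without heat, adding 1 M NaOH little by little until the stirred solution settles at pH 8.0. The remainder gets her original treatment, followed by adjustment to the same pH and salt content. She should freeze-dry both whole and assay them beside intact lactoferrin and a salt-matched enzyme blank, keeping one endpoint and expressing doses as starting protein.

If the heated MIC is at least four times the unheated MIC across separate digests, heating is probably costing activity. A twofold gap is inconclusive. The effect has little documentation across strains, so she must measure it and leave her existing numbers unscaled.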